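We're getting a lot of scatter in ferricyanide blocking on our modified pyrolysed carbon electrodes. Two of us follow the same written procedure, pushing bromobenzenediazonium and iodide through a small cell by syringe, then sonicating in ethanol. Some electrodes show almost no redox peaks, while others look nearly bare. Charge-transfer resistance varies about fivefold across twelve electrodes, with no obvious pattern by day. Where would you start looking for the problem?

I would start with mixing and timing. Iodide reacts with diazonium immediately, so small differences in delay or hand pressure change the film. Pushing either too fast or too slowly can thin it, the latter probably because iodine accumulates and traps the radicals.

1. Pump fresh solutions from separate syringes into a mixer just before the cell, fixing flow and exposure time. If blocking is then consistent but weak, run longer and test flows on both sides.
2. Watch for nitrogen bubbles, which leave bare patches that dominate ferricyanide response. Prewet the cell and point the outlet upwards.
3. Check the starting carbon by measuring each electrode before grafting, and reject outliers.
4. Standardise sonication time and position, since residue adds blocking and harsh cleaning can damage the carbon film.

First sort your twelve results by operator and pyrolysis batch, then each graft three matched electrodes from shared solutions. An operator difference implicates handling, while patchiness suggests bubbles. If scatter persists, electrograft a few to separate substrate problems from activation problems.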